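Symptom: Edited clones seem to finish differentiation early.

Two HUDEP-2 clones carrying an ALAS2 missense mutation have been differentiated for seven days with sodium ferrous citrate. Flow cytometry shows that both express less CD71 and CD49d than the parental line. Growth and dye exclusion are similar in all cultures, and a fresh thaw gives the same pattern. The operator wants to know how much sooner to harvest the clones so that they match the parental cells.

Both markers can drop in heme-starved, iron-laden erythroblasts that are actually less mature, so their agreement cannot establish stage. Before rescheduling, stage coded May-Grünwald-Giemsa cytospins by nuclear condensation and cell size. Check the answer by differentiating with 1 mM 5-aminolevulinic acid, which should restore mature forms if heme shortage is holding them back. If the clones lag, it is the parental line that needs the earlier harvest, timed to look no more mature than they do. Do not match by marker sorting. This reversal is thinly documented, so follow your own slides.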